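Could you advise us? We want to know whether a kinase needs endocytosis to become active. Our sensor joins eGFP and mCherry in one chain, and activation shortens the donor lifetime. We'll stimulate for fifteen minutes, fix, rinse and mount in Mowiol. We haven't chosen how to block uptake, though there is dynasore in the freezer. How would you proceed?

Unequal donor and acceptor expression is no concern with a single-chain sensor. Putting a small molecule into a fluorescence assay is, because any light it gives off masquerades as the reporter's. The inhibitor trans-Ned 19, for instance, makes GFP-negative cells count as positive in cytometry. Your equivalent would be a kinase that looks active despite the block.

Dynasore emits across both your channels and can linger through fixation, detergent, borohydride and washes, seeping throughout the mountant. Apparent eGFP lifetime can sink from about 2.0 to 0.7 ns, imitating strong FRET. The error depends on expression, so a treated donor reference won't remove it.

I'd use dynamin knockdown and confirm the block. If you prefer a drug, first compare it with vehicle in fully mounted empty, untransfected and donor-only wells, rejecting it for appreciable added signal. Then check that activation also lowers acceptor anisotropy.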